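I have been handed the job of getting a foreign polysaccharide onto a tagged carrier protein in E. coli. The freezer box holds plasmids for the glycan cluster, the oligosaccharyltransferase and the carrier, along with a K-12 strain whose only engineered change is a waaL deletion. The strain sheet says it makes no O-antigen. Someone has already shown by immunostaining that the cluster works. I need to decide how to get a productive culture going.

Making no O-antigen doesn't mean the native genes are gone, and in some systems they suppress glycosylation severalfold. Other systems tolerate them, so I'll measure first. On an unsaturated tag blot, I'll divide the background-corrected ladder signal by ladder plus unmodified carrier. If that fraction is high, the strain stays. If it's low, I'll try deleting wbbH through wbbL before tuning induction, provided our pathway borrows none of those enzymes. Then I'll compare both hosts under identical conditions, including purified conjugate sugar per litre, since less carrier alone can raise the fraction.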